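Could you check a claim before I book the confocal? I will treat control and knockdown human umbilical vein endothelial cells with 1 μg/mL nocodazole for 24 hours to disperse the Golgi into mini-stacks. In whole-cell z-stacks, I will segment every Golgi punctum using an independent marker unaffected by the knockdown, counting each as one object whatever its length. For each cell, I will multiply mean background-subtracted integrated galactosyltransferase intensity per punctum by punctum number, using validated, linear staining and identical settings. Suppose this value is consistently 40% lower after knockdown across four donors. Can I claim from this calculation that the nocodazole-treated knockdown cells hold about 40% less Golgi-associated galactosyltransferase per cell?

Let's first see what the multiplication gives us. Mean integrated intensity per punctum is the summed intensity divided by punctum number, so multiplying by that number returns the total signal within the segmented Golgi of that cell. If knockdown makes mini-stacks longer, or leaves two touching so that we count them as one, the count falls and the mean rises in exact compensation. Object length would matter for a claim about individual mini-stacks, but it cancels here.

We should then ask whether we capture the same compartment in both groups. Segmenting on galactosyltransferase itself could lose dim puncta preferentially after knockdown, but our masks come from an independent, unaffected marker. Whole-cell stacks cover differences in cell thickness or punctum position. Linear staining, background subtraction and identical settings let us read a signal ratio as a ratio of amounts, and a detection efficiency shared by both groups drops out.

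Both groups also go through a long nocodazole exposure, which can alter trafficking, cell cycle state and survival. The knockdown might respond differently to that treatment, which would matter if we were extrapolating to untreated cells. Our claim is explicitly about treated cells, however. Likewise, enzyme that has moved to the endoplasmic reticulum is properly excluded from a Golgi-associated measurement, and smaller cells holding less enzyme would still hold less per cell.

Finally, a consistent reduction across four donors makes one unusual culture an unlikely explanation. The comparison is repeated at the biological level we care about.

Yes, we can confidently claim that the nocodazole-treated knockdown cells hold about 40% less Golgi-associated galactosyltransferase per cell than treated controls. The calculation measures that quantity directly, so book the confocal and proceed as planned.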